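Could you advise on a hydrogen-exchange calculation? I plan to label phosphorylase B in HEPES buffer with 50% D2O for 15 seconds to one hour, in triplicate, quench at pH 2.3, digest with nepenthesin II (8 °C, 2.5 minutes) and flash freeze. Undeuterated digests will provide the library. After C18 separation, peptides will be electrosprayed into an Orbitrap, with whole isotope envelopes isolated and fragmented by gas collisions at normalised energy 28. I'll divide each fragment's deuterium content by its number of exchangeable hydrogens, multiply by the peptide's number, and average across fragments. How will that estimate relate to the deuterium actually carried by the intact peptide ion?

Your scaling requires each fragment to carry a proportional share of the peptide's deuterium. If label stayed at its original amides, fragments from protected and exposed stretches would give different answers. However, collisional activation mobilises protons, which scramble essentially completely among the labile sites before the backbone breaks. That erases positional information and gives you the even distribution you need. Isolating the whole envelope also avoids selecting lighter or heavier molecules.

With exchangeable hydrogens counted over all labile sites, including side chains, termini and charging protons, your average should closely match the deuterium carried by the intact peptide ion, within measurement error, at every labelling time.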